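When you measure the total strength or number of HVC inputs to RA neurons in male zebra finch slices, the usual straight parasagittal cut may give smaller maximal currents than a cut tilted by 26°, so you would underestimate both. The advantage of tilting is unquantified, so compare the planes before committing to one. Tilting may keep more axons intact, or it may simply bring more of the tract within reach of the electrodes.

The first tilt to try is made by dividing the brain along the midline and gluing the hemisphere, dorsal side down, to a 26° ramp. One workable procedure is to cut 300 µm slices and choose the one with the most RA (over 600 µm across) and the most HVC fibers. Stimulate about 1 mm dorsal to RA, using the electrode pair that gives the largest response.

To count inputs, you can record at −70 mV in 50 µM picrotoxin, with 4 mM each of calcium and magnesium to dampen excitability. Keep only currents that rise smoothly to their peak, a sign of direct input. Measure single-fiber currents from successful responses of consistent size at intensities giving 25–75% failures, and accept a current as maximal when a more than threefold stronger stimulus adds nothing. Divide each cell's maximal current by the age-matched mean single-fiber current. This assumes linear summation and gives a lower bound in either plane, because inputs you cannot stimulate go uncounted.

In male zebra finches, maximal current varies widely between cells and changes with age, more than doubling from subsong to plastic song before falling in adults. Comparing planes therefore requires matched ages and many cells.

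A straight parasagittal slice is adequate when you do not need the HVC tract, as when measuring RA firing to injected current. For LMAN inputs, use coronal slices. For females, other species or other pathways, compare planes before borrowing the angle.

Begin with a few birds of the same age, cutting one hemisphere straight and the other at 26°, and alternating side and cutting order. Measure maximal and single-fiber currents in several cells per slice, searching for the best electrode pair in the same way each time. If tilting does not help, check its direction before settling on either plane. If it consistently gives larger maximal currents with similar single-fiber currents, it recruits more inputs. Choose the plane by this comparison, and keep it the same for every group.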